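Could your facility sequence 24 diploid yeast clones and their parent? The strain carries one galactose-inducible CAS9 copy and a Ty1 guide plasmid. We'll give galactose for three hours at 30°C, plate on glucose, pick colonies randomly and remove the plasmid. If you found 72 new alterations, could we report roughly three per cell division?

A rate drawn from survivors of a damaging treatment can mislead if those survivors were selected for shutting the treatment off. That takes strongly unequal survival or growth. Several days on galactose provide it: about one cell in a thousand survives, usually having lost CAS9, probably through cutting. Such clones still hold around three alterations, but acquired them over an unknown period.

Your three-hour exposure falls within the range where over 75% survive, and spans roughly one division. The usual calculation therefore applies. Divide 72 by 24 and report approximately three per division, stating the standard assumption that the events arose in one division, although Cas9 may linger. Send the samples as planned.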